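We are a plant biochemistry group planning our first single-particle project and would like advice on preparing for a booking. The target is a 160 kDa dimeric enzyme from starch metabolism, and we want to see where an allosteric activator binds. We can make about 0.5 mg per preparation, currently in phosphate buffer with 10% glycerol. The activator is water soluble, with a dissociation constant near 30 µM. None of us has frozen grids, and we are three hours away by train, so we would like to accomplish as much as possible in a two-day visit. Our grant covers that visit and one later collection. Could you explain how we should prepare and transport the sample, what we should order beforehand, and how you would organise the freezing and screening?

Aim to leave with screened, activator-bound grids stored for your later collection. A 160 kDa dimer is a reasonable target, and 0.5 mg is plenty, since each grid takes 3 µL.

At home, run size exclusion into 20 mM HEPES pH 7.5, 150 mM NaCl and any essential cofactors or reductant. Glycerol reduces contrast, and phosphate can compete for sites that bind phosphorylated activators. Confirm activation in this buffer, concentrate the peak to about 4 mg/mL, and check that it survives three days in the fridge. Carry it on wet ice, with snap-frozen backup aliquots, 50 mL of buffer and a pH-adjusted 20 to 50 mM activator stock. If it needs glycerol, desalt on arrival.

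Ask the facility now what they supply, and book a trainer, screening time and grid storage. Order about 25 Quantifoil R1.2/1.3 300 mesh copper grids, ten UltrAuFoil equivalents, grid boxes, clip rings and C-clips, plus CHAPSO and a few graphene oxide grids. If possible, send protein ahead for negative stain.

On the first morning, spin the sample for ten minutes and incubate it with 0.5 to 1 mM activator, giving roughly 95% occupancy or better. Freeze about eight glow-discharged grids at 0.5, 1.5 and 3 mg/mL, starting at 4 °C, 100% humidity and a three to five second blot. Let the trainer freeze the first set while you practise with buffer. Screen that afternoon for thin ice and well-separated particles, then collect a few hundred movies for overnight 2D classification.

Use the second day to correct what you find. For preferred orientation or damaged particles, try 4 to 8 mM CHAPSO with your most concentrated protein. For empty holes, try graphene oxide at about 0.1 mg/mL. Freeze duplicates of the best condition and two activator-free grids, since an apo map helps identify the ligand. For the final collection, prioritise the bound sample, aiming for 5,000 or more movies at about 0.8 Å per pixel.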